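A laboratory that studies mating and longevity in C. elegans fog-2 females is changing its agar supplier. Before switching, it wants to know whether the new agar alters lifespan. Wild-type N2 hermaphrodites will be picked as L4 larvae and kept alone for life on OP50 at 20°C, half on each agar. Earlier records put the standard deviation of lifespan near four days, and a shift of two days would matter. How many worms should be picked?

Starting numbers depend on how many animals will die of old age, so first consider their reproductive state. Never-mated spermless females can lose over half their number to vulval rupture. Even one day of mating replaces that with a loss of about half to internal hatching. Such groups should be planned at 40–45% retention, although results are mixed between laboratories.

This assay, however, uses self-fertile wild-type hermaphrodites that never meet a male. They have their own sperm and normally finish reproducing while they still lay eggs well. The customary allowance of about a tenth is appropriate.

For 80% power at two-sided 5% significance, the deaths needed per group are about 16 × (standard deviation / difference)². Here that is 16 × (4/2)² = 64. Dividing by 0.90 and rounding up gives 72 worms for each agar.

Check that allowance against the laboratory's own N2 records. Then score survival as usual, record the day and cause of each loss, and censor those animals on the day they are lost.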